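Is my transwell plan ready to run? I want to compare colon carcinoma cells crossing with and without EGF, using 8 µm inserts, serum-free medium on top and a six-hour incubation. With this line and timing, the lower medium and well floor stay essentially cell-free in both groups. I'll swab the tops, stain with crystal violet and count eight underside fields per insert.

Best answer: Whenever a count covers only the attached part of a population, ask where the rest went. If an appreciable share escapes, the total comes out low, and unequal escape distorts the comparison. Transwells have this problem when cells cross and then fall into the well, especially over a day or more with serum on both sides. A treatment that weakens anchoring can then look inactive on the membrane.

For that to mislead you, there must be cells in the lower well. Yours stays essentially empty in both groups, which is plausible for a short run with no serum on top. The underside therefore holds practically every cell that has crossed, and the usual count is adequate. Swab, stain and count as planned, and compare the groups using one mean per insert.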